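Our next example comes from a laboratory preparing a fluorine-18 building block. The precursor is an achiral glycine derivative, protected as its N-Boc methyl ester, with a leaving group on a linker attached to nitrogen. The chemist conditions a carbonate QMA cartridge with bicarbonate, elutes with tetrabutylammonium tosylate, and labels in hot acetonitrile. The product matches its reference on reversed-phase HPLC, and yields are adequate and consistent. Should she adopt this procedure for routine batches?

She should adopt it as it stands, with the usual checks of identity, radiochemical purity, and yield.

Recall when these conditions would worry us. If an amino acid ester has a hydrogen on a stereogenic alpha carbon, heating with base can remove that hydrogen and scramble the configuration. A tyrosine-type Boc methyl ester can emerge nearly racemic even with tosylate, which pushes basic anions off the resin. Conditioning with bicarbonate makes that eluate more basic than rinsing with water does. In such a case, our first move would be to choose an N-trityl tert-butyl ester, because protection appears to count for much more than elution.

Now look at her starting material. It is an achiral glycine derivative. Its alpha carbon carries two hydrogens, so removing one and putting it back returns the same compound. There is no configuration to lose and no enantiomeric excess to measure. Neither a bulkier precursor nor a chiral assay is called for. She can record her working conditions, confirm each batch against the reference, and begin production.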